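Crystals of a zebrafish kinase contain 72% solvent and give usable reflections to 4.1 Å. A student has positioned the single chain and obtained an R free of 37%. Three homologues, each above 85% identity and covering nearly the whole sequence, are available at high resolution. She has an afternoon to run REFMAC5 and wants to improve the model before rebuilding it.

Such data arise when loosely packed molecules vary from cell to cell, so high-angle reflections fade and few observations remain per atom.

**Which tempting settings should she avoid?**

She should avoid riding hydrogens, by specifying MAKE HYDROGEN NO. They supply steric information without new parameters, but beyond 3 Å they generally worsen REFMAC5's R free by roughly half a point, for reasons not established. Fixing a low X-ray weight also tends to hurt, so weighting stays automatic.

**What should she run?**

She starts with 40 cycles under ProSMART homologue restraints (EXTERNAL WEIGHT SCALE 10, EXTERNAL WEIGHT GMWT 0.02, EXTERNAL DMAX 4.2). A separate 20-cycle job swaps these for jelly-body restraints at sigma 0.01, so the borrowed geometry can adjust to her data. She repeats this with different homologue sets.

**Which result should she keep?**

She takes the lowest Q = R free + c × (best MolProbity percentile − this run's percentile). Here c is the R free range divided by the percentile range, or zero if the percentiles match. Choosing among runs makes the winning R free slightly optimistic.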